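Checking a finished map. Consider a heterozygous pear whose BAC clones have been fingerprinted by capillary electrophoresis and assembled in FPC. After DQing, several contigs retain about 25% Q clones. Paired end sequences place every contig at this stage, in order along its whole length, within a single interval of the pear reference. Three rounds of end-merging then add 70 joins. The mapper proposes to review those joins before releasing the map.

Reviewing the joins is the right course. A questionable (Q) clone fraction above roughly 20% can warn of a false join from the initial build, because strong band sharing survives the DQer. That warning has a mixed record and needs checking against independent anchors. Here, anchors already show that each starting contig comes from one region, including the Q-rich ones. Only the merges remain untested. Work through them, weakest first, confirming that the joined ends are neighbours on the reference, and undo those that connect distant regions.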